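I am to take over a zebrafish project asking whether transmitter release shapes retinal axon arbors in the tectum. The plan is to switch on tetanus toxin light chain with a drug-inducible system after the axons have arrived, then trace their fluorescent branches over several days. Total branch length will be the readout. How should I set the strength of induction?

My first instinct is to induce as hard as possible. But I am measuring shape, and anything that hurts a cell can change its shape. This toxin can damage olfactory receptor axons in flies even when it comes on only in adulthood. I cannot assume that fish retinal axons react the same way, so I need to look.

The fly workaround uses older adults and a cooler temperature shift. Its support is anecdotal, and its numbers tell me nothing about my drug. What I can borrow is the rule of inducing only as much as the block requires.

I will try several inducer concentrations, each with matched inactive-toxin fish, and image visually evoked responses in tectal neurons to check transmission. On coded stacks, I will score swelling and fragmentation and keep branch lengths in micrometers, since normalizing within genotype could mask smaller arbors.

If injury appears at every effective dose, I will need another silencing method for comparison. Otherwise, I will take the lowest concentration that gives blocked output and intact axons.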